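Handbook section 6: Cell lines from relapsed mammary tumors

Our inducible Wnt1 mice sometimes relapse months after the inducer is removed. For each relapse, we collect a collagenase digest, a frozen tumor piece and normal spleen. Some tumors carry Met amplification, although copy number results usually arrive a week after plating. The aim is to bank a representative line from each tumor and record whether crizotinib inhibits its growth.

Most people would first reach for ordinary mammary medium, assuming that amplified Met signals unaided. However, these cells can still depend on hepatocyte growth factor (HGF), which stroma can supply but serum, EGF and insulin may not replace. Steps 2 and 5 matter most.

1. Prepare inducer-free DMEM containing 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF and 5 µg/mL insulin. EGF can stay because it does not prevent recovery of amplified, sensitive cells.

2. On collection day, divide the digest between this medium alone and medium with 250 ng/mL recombinant HGF. If amplification is already known, give most cells HGF. Waiting risks a stalled culture or takeover by non-amplified cells.

3. Run Met qPCR on the tumor and early passages, normalizing to a reference gene and spleen. Falling copy number warns of overgrowth or a lost amplicon.

4. Freeze stocks before titrating HGF to the lowest dose that sustains growth and amplification. The initial dose is workable but may be more than you need.

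5. Give each line, including a non-amplified control, three days in vehicle, HGF, 500 nM crizotinib, or the combination. Record doublings as log2(final count/starting count), comparing drug and vehicle at equal HGF. Enter "uninterpretable" if that vehicle control did not grow, because ligand starvation can mimic resistance.

6. Classify the pattern to choose the maintenance medium. HGF-driven growth erased by drug indicates ligand dependence. Similar growth everywhere indicates Met independence. Drug-sensitive growth without supplement suggests constitutive or autocrine activity. Withhold HGF from ligand-independent lines, as it may lower their sensitivity.

7. Blot for phospho-Met to confirm stimulation by HGF and suppression by crizotinib.

Direct evidence is scant, takeover is an inferred risk, and other groups have had mixed outcomes. Culturing in HGF might itself favor dependence. Check both media for every new tumor.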